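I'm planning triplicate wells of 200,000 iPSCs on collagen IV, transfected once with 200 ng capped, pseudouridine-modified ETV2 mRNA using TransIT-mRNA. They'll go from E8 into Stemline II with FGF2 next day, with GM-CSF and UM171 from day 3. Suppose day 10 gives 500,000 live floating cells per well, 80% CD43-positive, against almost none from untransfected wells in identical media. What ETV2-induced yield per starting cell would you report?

Let's see, 80% of 500,000 is 400,000 CD43-positive cells per well, and the untransfected background leaves essentially nothing to subtract. Those controls never saw reagent or RNA, though, so could transfection alone be responsible? It would have to drive pluripotent cells through mesoderm and haemogenic endothelium into blood on a large scale. A single small dose of modified mRNA might cause brief stress or some cell death, but it supplies no such lineage instruction, and pseudouridine dampens innate sensing anyway. ETV2, by contrast, directly switches on the endothelial and blood programme. The untransfected wells also show that the medium isn't enough, so I'm comfortable attributing the output to ETV2.

Dividing by the 200,000 starting cells gives 2.5 live floating cells each, of which 2.0 are CD43-positive. That is a net yield, including proliferation and losses, so it doesn't tell us what fraction of the iPSCs converted. I'd report about two CD43-positive haematopoietic cells per starting iPSC at day 10, with the standard deviation across your three wells.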